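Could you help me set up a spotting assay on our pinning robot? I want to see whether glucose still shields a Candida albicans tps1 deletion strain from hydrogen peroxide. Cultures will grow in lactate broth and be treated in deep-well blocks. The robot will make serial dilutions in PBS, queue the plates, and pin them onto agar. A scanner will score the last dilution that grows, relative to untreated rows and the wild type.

Start with the liquid in those queued plates. Your mutant, grown this way, loses viability within 20 minutes in PBS, and a scanner cannot tell those deaths from peroxide deaths. Untreated rows correct for them only if treated cells lose the same fraction, which is not established.

1. Split both strains, from every glucose and peroxide condition, among PBS, 1 M sorbitol and fresh broth. Sorbitol needs testing because complete recovery in it is unproven.

2. Hold for 20 minutes, then plate for countable colonies, since spot endpoints are coarse. If your queue runs longer, check that wait too.

3. Compare each diluent with broth. Cells may divide in broth, so measure the mutant's shortfall against the wild type's. Accept a diluent only if counts stay near broth and the mutant does no worse in any condition.

4. If sorbitol passes, use it together with matched prototrophic strains and lower peroxide doses for the mutant. Compare glucose and no-glucose rows at the same dose within each strain.

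Load the robot only with a diluent that passes.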